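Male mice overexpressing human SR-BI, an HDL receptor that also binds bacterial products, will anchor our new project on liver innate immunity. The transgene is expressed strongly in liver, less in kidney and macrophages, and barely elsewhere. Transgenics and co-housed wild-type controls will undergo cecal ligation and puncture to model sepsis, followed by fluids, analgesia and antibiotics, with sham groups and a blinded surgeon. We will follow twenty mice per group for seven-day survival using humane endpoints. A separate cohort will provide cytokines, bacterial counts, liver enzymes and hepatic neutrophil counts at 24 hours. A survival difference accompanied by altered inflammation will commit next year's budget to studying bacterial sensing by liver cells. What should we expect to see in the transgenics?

Deaths, cytokines, bacterial counts and liver injury will show how well each mouse copes with sepsis. Would a difference mean that liver cells sensed bacteria differently? Only if the transgene changes nothing else important, and SR-BI's main job is taking up cholesteryl ester from HDL. Strong hepatic overexpression sharply lowers plasma HDL.

What depends on that HDL during sepsis? Mice carry most of their circulating cholesterol in it, and their adrenals draw on it to make corticosterone. This transgene is barely expressed outside liver, kidney and macrophages, so the liver drains the supply while the adrenals gain no matching uptake capacity. Resting hormone output might be adequate, yet the sustained surge needed after puncture could fall short. Too little glucocorticoid means poorly restrained cytokines, failing vascular tone and more deaths. HDL also neutralises endotoxin, so its loss could push in the same direction. That would produce exactly the result that commits the budget, without any change in hepatic sensing.

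Could faster hepatic clearance of bacterial products outweigh this? It might help, but antibiotics and fluids will not replace a missing stress hormone, so I lean towards harm. Would the shams expose the problem? Probably not, since they place much less demand on adrenal reserve, and none of the listed measurements tests it.

Might flora or surgical variation mislead instead? Co-housing and blinding deal reasonably with both. Macrophage expression complicates attribution somewhat, but it is weaker and worries me less than a body-wide hormone deficit.

I expect worse survival in the transgenics, with higher cytokines and probably more liver injury, without necessarily more bacteria. I am moderately sure of that direction, and surer that low HDL with inadequate corticosterone risks being mistaken for altered sensing. Before committing the budget, measure HDL and corticosterone at baseline and in the first hours after surgery, and, if the surge is blunted, add corticosterone replacement with vehicle controls in both genotypes to see how much of the difference remains.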